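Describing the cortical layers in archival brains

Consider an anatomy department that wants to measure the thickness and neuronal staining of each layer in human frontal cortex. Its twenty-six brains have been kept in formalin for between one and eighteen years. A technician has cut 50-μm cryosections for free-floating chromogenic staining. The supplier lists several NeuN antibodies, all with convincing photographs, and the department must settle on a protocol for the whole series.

Choose the antibody by its performance in equally old tissue. Buying a popular monoclonal is insufficient, because antibodies to one protein tolerate fixation differently. Abcam's rabbit monoclonal ab177487 works at around one year but can miss almost all neurons from five onward. Its mouse monoclonal ab104224 can remain effective at twenty. The evidence is narrow and laboratories disagree, so first test the newest and oldest brains.

Heat tubes of sections in boiling water for 20 minutes, using 10 mM citrate with 0.05% Tween 20, pH 6.0. Cool on ice, quench peroxidase, and permeabilize in 50% ethanol for one hour. Block for two hours in 10% goat serum with 1% albumin. Apply ab104224 at 1:5,000 for 18 hours at room temperature, followed by biotinylated anti-mouse IgG at 1:200 and avidin-biotin complex for one hour each. Develop all sections equally in glucose oxidase-nickel-DAB, for about ten minutes.

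Even successful staining carries a bias. NeuN, Nissl and Iba1 tend to weaken with prolonged fixation, whereas GFAP may intensify. Compare brains of similar fixation duration, or model duration separately for each stain.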